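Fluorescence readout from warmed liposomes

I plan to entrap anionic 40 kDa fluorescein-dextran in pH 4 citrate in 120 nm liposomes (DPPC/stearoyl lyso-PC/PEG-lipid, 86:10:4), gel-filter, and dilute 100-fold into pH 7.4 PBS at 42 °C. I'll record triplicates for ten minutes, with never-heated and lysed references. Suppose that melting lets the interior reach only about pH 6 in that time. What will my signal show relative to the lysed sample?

The signal will rise from a low starting value to roughly 30–45% of the lysed reference, assuming excitation near 490 nm and little self-quenching. The never-heated sample should stay dim, at roughly a tenth of the lysed value or less.

Fluorescein's brightness depends mainly on its dianion, which forms with a pKa near 6.4. About 28% is in that form at pH 6, compared with about 90% at pH 7.4, giving a ratio near 0.3. The dimmer monoanion adds a little, and conjugation and ionic strength can shift the pKa somewhat. Lysis exposes all of the probe to PBS, which stays near pH 7.4 because so little citrate is carried over.

Could the dextran escape on melting and report the outside pH instead? Lysolipid does open defects near the transition, but a 40 kDa dextran is roughly 9 nm across, and being anionic it will not cross intact bilayer. Openings large and persistent enough to release much of it would exchange citrate and phosphate far faster, bringing the interior to pH 7.4 almost at once. An interior that has reached only pH 6 after ten minutes implies a membrane much too tight for appreciable dextran loss.

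The intermediate signal therefore reflects partial neutralization inside the liposomes, and adding detergent at the end should raise it roughly two- to threefold. Read the lysed reference at 42 °C too, so that the values compare directly.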